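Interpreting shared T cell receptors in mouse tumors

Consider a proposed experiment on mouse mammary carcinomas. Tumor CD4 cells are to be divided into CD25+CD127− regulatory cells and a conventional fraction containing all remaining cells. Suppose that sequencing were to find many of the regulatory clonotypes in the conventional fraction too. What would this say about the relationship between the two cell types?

Such a result would show that clones span the two gates, without showing which cells in the broader gate carry them. That gate contains any CD25+CD127+ cells. In human breast tumors, these can express an activated Treg program and share clones with Tregs, so counting them as conventional can increase measured overlap. In mice, this is a risk to test.

To test it, sort CD25−, CD25+CD127− and CD25+CD127+ cells individually, and compare their Foxp3, CCR8 and CTLA4 staining within each tumor. For each animal, divide the clonotypes shared by regulatory and CD25− cells by the total distinct clonotypes in those two groups. Repeat with the double-positive cells added to the CD25− group.

A clear change in either direction makes the finding dependent on gating. Sharing that persists after separation involves the CD25− cells themselves. Sharing confined to regulatory and double-positive cells does not demonstrate conversion, as the latter might be established Tregs bearing some CD127.

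Present both values, and classify double-positive cells as conventional only when they match the same tumor's CD25− cells.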